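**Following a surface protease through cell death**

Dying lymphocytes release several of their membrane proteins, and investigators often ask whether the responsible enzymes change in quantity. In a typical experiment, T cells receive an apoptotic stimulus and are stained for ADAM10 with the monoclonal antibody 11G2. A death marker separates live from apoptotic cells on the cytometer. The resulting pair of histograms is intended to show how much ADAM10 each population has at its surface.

These histograms cannot settle the question. Apoptotic T cells may lose nearly all 11G2 staining while ADAM10-dependent cleavage rises. The likely explanation is that externalized phosphatidylserine attracts the disintegrin domain, which carries the epitope, toward the bilayer. Isotype controls, titration and calibration beads cannot recover a site that the antibody cannot reach.

Abundance requires a measurement independent of that site. Sort intact cells by annexin V binding, and label equal numbers on ice with membrane-impermeant biotin. Quench, lyse, collect labeled proteins on streptavidin, and immunoblot for mature ADAM10 under denaturing conditions, including no-biotin and cytosolic-protein controls. This assay, together with knockout cells, can also validate a flow antibody against a different extracellular epitope.

For each readout, divide the background-corrected apoptotic signal by the background-corrected live signal. A much smaller ratio with 11G2 favors masking, whereas matching declines favor true surface loss.

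The mechanism rests on indirect evidence, and abundance has not been shown to stay constant. Data obtained solely with this clone should therefore be labeled "11G2 epitope accessibility."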